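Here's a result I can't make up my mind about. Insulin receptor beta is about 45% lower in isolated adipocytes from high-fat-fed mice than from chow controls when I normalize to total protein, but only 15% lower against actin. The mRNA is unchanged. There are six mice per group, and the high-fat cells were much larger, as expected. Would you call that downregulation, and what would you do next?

I wouldn't call it downregulation yet. Your two figures imply that actin per unit of total protein is about 35% lower in the high-fat samples, and that needs explaining first. Unchanged mRNA doesn't settle it, since receptor turnover can change.

I'd check these in order:

- Look for albumin near 66 kDa on your total protein stain. Large, fragile cells are hard to wash and give less protein per packed volume, so carried-over BSA could dilute both receptor and actin. If that band is heavier in the high-fat lanes, requantify without it. Washing doesn't reliably clear BSA from adipocytes, so for future preps going straight to lysis, omit it from the digestion as well as the washes. Large cells may be less tolerant of this, so first compare yield with and without BSA on a split high-fat pad.
- Run 2.5 to 20 µg of pooled lysate to confirm that receptor, actin and stain all respond linearly, and load less if they don't.
- If both checks pass, actin itself may have changed with hypertrophy, and I'd trust total protein more. Confirm by expressing receptor per cell, using counts and diameters from an aliquot taken before lysis.

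Larger cells can have the same number of receptors at a lower surface density, so I'd reserve "downregulation" for a decrease per cell. With six mice per group, 15% could easily be noise. To see whether it matters functionally, measure phospho-Akt after ten minutes with 0, 0.1, 1, 10 and 100 nM insulin. Keep BSA for those cells and normalize to total Akt.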